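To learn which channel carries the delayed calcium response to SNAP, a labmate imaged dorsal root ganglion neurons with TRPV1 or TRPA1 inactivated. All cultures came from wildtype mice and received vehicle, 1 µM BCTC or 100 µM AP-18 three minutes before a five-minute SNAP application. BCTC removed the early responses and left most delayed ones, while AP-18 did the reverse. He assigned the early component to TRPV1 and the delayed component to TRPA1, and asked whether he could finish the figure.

His reading is sound. Trouble with this kind of assignment arises when TRPV1 has been genetically deleted. Such neurons can lose almost all their TRPA1-mediated SNAP responses despite still responding to mustard oil, possibly because ongoing TRPV1 activity helps maintain TRPA1. Acute blockade and sensitization are then needed to distinguish a direct role from a supporting one. Here, every neuron was wildtype and had working TRPV1 until minutes before the stimulus. Brief blockade largely spares the TRPA1 component, so he can complete the ordinary analysis.

1. Calculate each neuron's fold change over baseline during SNAP. Place the response threshold in the first trough after the histogram's background peak, and use the same rule for every treatment.

2. Classify responders as early or delayed, using a boundary near one minute if the observed onset times support it.

3. For each culture preparation, divide the number in each class by the number of viable neurons imaged. Report response sizes too, because counts alone can hide partial inhibition.

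4. Compare each antagonist with vehicle from the same preparation, and show the variation between animals.

5. Label the early, BCTC-sensitive component as TRPV1-mediated and the delayed, AP-18-sensitive component as TRPA1-mediated.

He has no unexplained loss to rescue, so there is no reason to add forskolin and m-3M3FBS or to image many more cells. The figure can go ahead with the dose and culture conditions stated in its legend.

If he later moves to knockouts, he should check their responses in a small pilot. Support for the deletion effect is slim and results vary among labs. It also depends on the agonist, since many TRPV1 knockout neurons remain responsive to lidocaine or hemin. None of that changes his present conclusion.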